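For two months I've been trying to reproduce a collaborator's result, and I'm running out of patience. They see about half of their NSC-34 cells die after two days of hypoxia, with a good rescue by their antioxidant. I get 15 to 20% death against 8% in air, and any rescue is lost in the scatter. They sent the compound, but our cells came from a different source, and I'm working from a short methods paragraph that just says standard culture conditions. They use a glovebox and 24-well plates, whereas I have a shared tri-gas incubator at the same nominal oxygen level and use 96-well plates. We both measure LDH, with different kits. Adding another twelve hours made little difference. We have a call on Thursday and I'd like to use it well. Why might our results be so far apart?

My best bet is that their cells run out of glucose and yours don't. "Standard conditions" could mean 1 or 4.5 g/L, and density and volume both affect survival. If you reduce serum for LDH or differentiation, that could also blunt injury, probably because resting cells spend less ATP. Some lines respond the opposite way, so test yours with and without 10% serum, using medium-matched blanks.

Your hypoxia is probably milder too, since a shared incubator reoxygenates with every opening. Log the oxygen or try a sealed chamber with pre-equilibrated medium. Cell source and differentiation state come third.

On Thursday, get their bench protocol, including glucose, pyruvate, serum before and during hypoxia, cells and volume per well, and feeding schedule. Ask how they define 100% LDH and whether plates reoxygenate before sampling. Pyruvate scavenges peroxide, so it could mask an antioxidant rescue.

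Then run their exact conditions beside yours in 24-well plates, measuring final glucose. If the gap remains, swap cells to separate the line from the equipment.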